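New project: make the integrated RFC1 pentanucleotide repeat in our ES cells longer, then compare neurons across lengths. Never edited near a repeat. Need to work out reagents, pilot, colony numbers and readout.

I'd start by cutting just beside the repeat with Cas9 and screening for clones that lengthen it during repair. This avoids cloning a long donor and may yield contractions too, giving you a length series in one background. Treat it as a pilot, because I don't know of an established expansion rate for RFC1.

First confirm the starting length, motif and copy number with long reads. The disease is recessive, so a normal RFC1 allele could mask a phenotype. Order wild-type or high-fidelity Cas9, D10A nickase, a positive control guide and three or four modified sgRNAs cutting as close as possible, ideally within 30 bp. The human repeat sits at the tail of an Alu element, so check guides and primers carefully for uniqueness.

Electroporate about 100 pmol protein with 120 pmol guide per 200,000 cells, comparing both enzymes with a mock, and add ROCK inhibitor if the cells are human. In mouse ES cells, a nick can expand the C9orf72 repeat, while FXN seems to need a double-strand break. Results vary between labs and neither predicts RFC1, so check colonies from both enzymes. After three days, check nuclease pools for indels, then pick 48 to 96 colonies from each of the best two or three conditions. Scale to about 300 with the winner, which gives a 95% chance of at least one hit at a 1% rate. Freeze duplicate plates before screening.

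Screen by long-range and repeat-primed PCR together. A blank flanking PCR with a positive repeat ladder may be your best clone, or just a deleted primer site. Confirm by Southern blot or amplification-free long reads, and check flanks and karyotype. If gains are small, repeat on clones that retain a guide site. If there are none, try a donor assembled in vitro, or patient iPSCs with corrected controls.

For the comparison, aim for three lengths with three independent clones each, including edited clones of unchanged length and ideally a group with several hundred units. Run three differentiations, preferably to sensory neurons, and treat the clone as the replicate. Measure RFC1 expression and splicing, neurite growth and survival, and resize the repeat at harvest because it can drift.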